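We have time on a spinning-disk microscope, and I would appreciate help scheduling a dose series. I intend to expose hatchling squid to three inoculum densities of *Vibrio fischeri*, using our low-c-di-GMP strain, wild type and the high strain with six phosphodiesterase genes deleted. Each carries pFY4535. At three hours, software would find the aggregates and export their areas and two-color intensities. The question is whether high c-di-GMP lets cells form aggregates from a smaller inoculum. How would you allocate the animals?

Give the main share to a parallel series carrying only constitutive GFP on pVSV102. In squid, the high strain with pFY4535 appears as small, diffuse groups instead of aggregates. Your software would score these as tiny objects or miss them, making a capable aggregator look poor.

1. Spread each clutch across all nine combinations of strain and dose in the GFP series, with enough animals in each to show normal variation.
2. Image at three hours and apply one segmentation rule throughout. Export areas, counts and compactness, making sure that animals without aggregates appear as zeros.
3. Assign separate hatchlings to the low and wild-type sensor strains at matching doses. Where their aggregates resemble the GFP ones, segment on AmCyan, subtract both backgrounds and divide TurboRFP by AmCyan.
4. Spend no animals on a host ratio for the high strain, since its distorted groups may not reflect normal aggregates. Rank it against the others in seawater suspensions.
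5. Answer the dose question from the GFP series, by comparing how often each strain forms aggregates at each inoculum.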